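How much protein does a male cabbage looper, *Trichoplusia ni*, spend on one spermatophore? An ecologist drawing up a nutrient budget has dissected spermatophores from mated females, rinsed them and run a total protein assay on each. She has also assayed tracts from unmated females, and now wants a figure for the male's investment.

The usual calculation credits all recovered protein to the male, although some may be his mate's. Write the measurement as P = M + F − L, where M is his contribution, F is retained female protein and L is loss before assay.

Rinsing need not make F zero, and a virgin tract does not reveal how much adheres during mating. F must therefore be reduced physically. In *Spodoptera exigua*, this is possible because a male separated after five minutes of copulation completes his spermatophore externally.

Try that with a few virgin looper pairs. Part them gently at five minutes, house each male cleanly and collect when growth ends. Accept only specimens whose bulb, neck and filling match natural ones. If none do, dissect immediately after mating and acknowledge F.

With F small, P ≈ M − L. Cleavage persists in external *S. exigua* spermatophores, implicating male proteases, so limit L by freezing promptly and extracting with assay-compatible inhibitors. Then P ≈ M.

Neither purity nor normal composition is proven, so compare protein profiles with natural spermatophores and both sexes' virgin tracts.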